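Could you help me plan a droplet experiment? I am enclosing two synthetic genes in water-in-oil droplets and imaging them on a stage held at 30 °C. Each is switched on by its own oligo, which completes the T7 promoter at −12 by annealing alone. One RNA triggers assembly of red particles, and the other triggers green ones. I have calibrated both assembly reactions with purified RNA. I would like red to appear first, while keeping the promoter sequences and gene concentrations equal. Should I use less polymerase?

Less polymerase would slow both genes. Set their order by choosing which strand each activator completes. A template nick at −12 gives nearly intact performance, whereas a non-template nick roughly doubles the response time.

For red, make the non-template strand continuous across the docking arm, promoter and transcribed region. Put the template's 3′ end at −12, and have the activator supply the remaining template bases while binding the arm firmly. For green, keep the template continuous and let the activator complete the non-template strand. Use distinct arms and at least one equivalent of each activator.

Check that your thresholds preserve the order. With steady transcription and fast one-to-one binding, each half-response time is about lag + (free inhibitor + half the target concentration) / RNA production rate.

Twofold is only a starting estimate from sparse evidence, so verify it in droplets. For each transcript, time both placements alongside intact and activator-free controls using one enzyme batch. Image throughout the run, because final pictures can hide the difference in speed.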